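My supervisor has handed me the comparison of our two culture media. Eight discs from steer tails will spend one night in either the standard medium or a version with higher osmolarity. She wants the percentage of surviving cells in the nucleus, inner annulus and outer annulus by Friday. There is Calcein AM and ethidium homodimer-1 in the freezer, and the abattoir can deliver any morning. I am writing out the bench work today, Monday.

The usual approach is to cut small pieces, soak them in both dyes and check against killed tissue, but that can make healthy outer annulus look dead. Calcein misses living cells there, probably because it penetrates poorly, while ethidium still labels dead ones. I could get a few percent from tissue that is around 90% alive. The nucleus suffers less, so the error would resemble biology, and the killed control would pass regardless. I therefore need digestion before staining and a live control for every region.

1. On Tuesday I will snap-freeze a spare disc in liquid nitrogen and thaw it at 37°C, twice, then leave it in PBS at 56°C for 24 hours. Freezing at −20°C can leave calcein signal.
2. On Thursday, when the cultures finish, I will dissect a fresh disc as my live control.
3. I will remove bone from all discs and cut 3–5 mm pieces, keeping the three regions apart.
4. The pieces go into 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C. This step matters most.
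5. Each then goes into 1 mL of serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1, under foil, for 1 hour at 37°C.
6. I will wash twice, coverslip in PBS and go straight to the confocal. I will fix settings on both controls, since live tissue alone would tempt me to underexpose red.
7. I will count at least three fields per piece, avoiding blade damage, and compute 100 × green/(green + red).

I want each fresh region above about 85% and the killed disc near zero. Low fresh annulus means sorting out penetration before comparing media.

The recipe rests on limited bovine work, and digestion might remove dead cells. I will leave some killed pieces undigested and compare their red counts with the digested ones.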